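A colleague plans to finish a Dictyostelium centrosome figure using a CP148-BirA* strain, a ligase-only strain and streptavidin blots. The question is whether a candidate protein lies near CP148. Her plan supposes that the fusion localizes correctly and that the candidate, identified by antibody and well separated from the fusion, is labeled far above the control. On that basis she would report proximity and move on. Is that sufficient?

Yes. Moving the ligase onto a partner is worthwhile when that partner is faint or absent, since a true neighbor can carry little label, as γ-tubulin does in isolated Dictyostelium centrosomes. Her plan concerns a candidate clearly labeled above the control by a correctly placed bait. Whatever keeps some neighbors faint can conceal a signal but cannot supply this one. One direction therefore supports proximity, and another strain would be unnecessary work. She should show the localization and control lane and report the candidate as a neighbor.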